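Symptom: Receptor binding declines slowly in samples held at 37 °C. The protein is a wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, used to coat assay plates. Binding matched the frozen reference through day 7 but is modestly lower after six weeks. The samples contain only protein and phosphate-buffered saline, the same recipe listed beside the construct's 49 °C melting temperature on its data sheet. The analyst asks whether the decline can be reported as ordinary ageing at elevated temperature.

Yes, it can. A 37 °C hold becomes misleading when the melting temperature (Tm) was obtained in one buffer and the protein is stored in another that destabilises it. With 0.75% CHAPS, for instance, this domain's midpoint appears to drop by roughly 12 °C to about 37 °C, and a hold should be near 25 °C. These samples contain no detergent, and their buffer matches the data sheet. The 49 °C value applies, so proceed normally.

1. Record the construct, buffer and source of the Tm, so that readers can see they correspond.

2. State the margin. The incubator is 12 °C below Tm, which meets the usual allowance of 10–12 °C. For two-state unfolding with an illustrative enthalpy of 300,000 J/mol, only about 1% would be unfolded at any moment.

3. Review the incubator log and tube seals, as for any storage test, to exclude overheating and changes in concentration.

4. Express binding at each time point relative to a reference kept at −70 °C and assayed on the same plate. Include days 0, 1, 3 and 7 where available. An excessively warm hold tends to cause an early drop, which is absent here. Refolding on cooling can hide unfolding, so the matching Tm remains the stronger reassurance.

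5. Report the decline as loss of binding during storage at 37 °C in phosphate-buffered saline, and continue the remaining time points at that temperature. Keep binding as the readout, since it can fall well before aggregates appear.

Revisit the setting if a detergent is added later. Findings differ among proteins in both the size and the direction of the shift, so check any new formulation by tryptophan fluorescence from 20 to 95 °C beside a detergent-free sample. The present test needs no change.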